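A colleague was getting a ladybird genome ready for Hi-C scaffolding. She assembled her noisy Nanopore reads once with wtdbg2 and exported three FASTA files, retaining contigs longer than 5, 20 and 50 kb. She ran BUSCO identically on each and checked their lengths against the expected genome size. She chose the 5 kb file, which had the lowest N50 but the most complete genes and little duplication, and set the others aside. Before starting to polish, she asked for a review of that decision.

Keeping the top-scoring draft is the usual practice, and its weakness is that a total can hide useful sequence in the rejected drafts. That matters when wtdbg2 has been run separately with ordinary and homopolymer-compressed k-mers. Such assemblies may recover different genes and end their contigs in different places, so one should compare BUSCO identifiers and consider merging before dropping either.

These three files, however, are length-filtered copies of a single assembly. Every contig in the 20 kb and 50 kb files is already present, unchanged, in the file she chose. They cannot contribute a gene or bridge a break. Their higher N50 values arise only because short contigs were removed from the calculation.

Her decision is sound, and there is nothing among these files to merge. She should polish the 5 kb set with long reads and then short reads, and purge haplotigs using her own coverage histogram. After checking its content against short-read k-mers, she can scaffold it and use the Hi-C map to correct any misjoins.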